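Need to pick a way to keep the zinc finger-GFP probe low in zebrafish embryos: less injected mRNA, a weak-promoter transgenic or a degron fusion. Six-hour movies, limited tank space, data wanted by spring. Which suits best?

Go with less injected mRNA, provided your movies fall within roughly the first day or so of development. It needs no extra tanks, you can adjust the dose every morning, and you could have working conditions within a few weeks.

I'd inject 5, 15, 50 and 100 pg of capped, polyadenylated mRNA in 1 nl at the one-cell stage, with about 30 embryos per dose and uninjected siblings. Calibrate the drop in oil and use single-use RNA aliquots, because small errors matter at these doses. Include a little red histone or membrane marker mRNA so that you can recognize well injected embryos when the GFP is barely visible. Choose the lowest dose that still gives usable signal over background at the end of a full six-hour trial, and check that those embryos look normal the next day. A probe with its binding residues mutated will help distinguish real binding from aggregates.

The catch is that the level drifts, rising over the first hours and then falling as the RNA decays. Start movies at a fixed stage, hold the temperature at 28.5°C and normalize to the diffuse nuclear signal. For the earliest cleavages, GFP may not mature in time, and injecting purified protein works better.

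The weak-promoter transgenic is the better choice if you need to image beyond about two days, or want one tissue. However, founders take about three months to mature, and you'd have to screen several insertions, which strains both your tanks and your deadline. For later stages by spring, inject a Tol2 construct with transposase mRNA and pick dim cells in the mosaic embryos, raising a single tank as insurance.

I'd put the degron last. It needs its own tuning and shortens the useful life of an injection. Degrading bound probe also acts as an extra off-rate, so a tight binder can give dimmer spots than stable probe at the same background. That matters little if your zinc finger exchanges much faster than it's degraded, but compare the two at matched nuclear background before relying on it. If titration fails to give enough contrast, try a brighter tag such as mNeonGreen at a lower dose first.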